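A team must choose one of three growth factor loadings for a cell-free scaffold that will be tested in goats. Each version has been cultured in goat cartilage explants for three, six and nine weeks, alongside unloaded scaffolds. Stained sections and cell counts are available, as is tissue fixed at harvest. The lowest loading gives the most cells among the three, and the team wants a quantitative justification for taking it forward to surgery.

The choice depends on what produces a count. Since the scaffold starts empty, its cells must leave the cartilage, reach it, and then survive or multiply. As rough bookkeeping,

N = R × f × g,

where N is the count, R is the number released, f is the fraction reaching the scaffold, and g is net growth afterward. Comparing two loadings gives

N₁/N₂ = (R₁/R₂) × (f₁/f₂) × (g₁/g₂).

Treating this ratio as attraction assumes equal release and growth. Yet cells appear to escape mainly from the eroding articular surface. A protective loading can reduce R enough to lower N even while raising f. The procedure follows from this.

1. R needs a proxy, so grade the whole surface in each counted vertical section, blind, against the harvest baseline. Use 0 for smooth, 1 for a missing lamina splendens (the outermost film), 2 for moderate superficial erosion and 3 for total surface loss. Proteoglycan and collagen II stains can miss this damage.

2. Record N raw and as a class: 0 for none, 1 for one to four, 2 for five to nineteen and 3 for confluence. Note outgrowth on cartilage. Keep interior counts apart, because narrow pores restrict entry.

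3. Plot both measures by loading and time, entering each explant once.

4. To hold R roughly constant, compare explants of similar grade and culture age. This fails if grades scarcely overlap. Also report unadjusted differences, since loading can affect erosion.

5. Favor recruitment where N rises without added erosion, remembering g. Suspect release where both rise. Where both fall, keep that loading under consideration as protective.

6. Verify delamination and cell emergence by scanning electron microscopy, and stain for collagen I to detect fibroblast-like change.

The proxy is correlational, the matching is unvalidated, and findings elsewhere are mixed. Test the relationship in several goats' tissue before choosing. Living joints have additional cell sources, so the ranking may change after surgery.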